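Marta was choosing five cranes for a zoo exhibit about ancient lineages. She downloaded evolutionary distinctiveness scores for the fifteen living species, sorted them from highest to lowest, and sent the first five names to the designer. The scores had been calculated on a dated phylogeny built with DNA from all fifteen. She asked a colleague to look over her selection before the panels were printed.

Marta's selection stands. A simple sort becomes unsafe when a table mixes scores calculated from a tree with scores imputed for species absent from it, since imputed values can run high or low. Findings on that bias vary, so it is worth checking where any table's numbers came from. Here, all fifteen cranes were in the dated phylogeny, and every score came from its branches. Nothing was imputed, and the values can be compared directly. She can send the panels to print with the five species she chose.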